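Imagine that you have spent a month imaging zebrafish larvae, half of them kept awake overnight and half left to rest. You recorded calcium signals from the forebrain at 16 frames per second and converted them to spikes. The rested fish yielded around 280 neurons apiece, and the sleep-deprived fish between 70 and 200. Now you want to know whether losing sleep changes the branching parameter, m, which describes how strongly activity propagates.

You will want to keep every neuron, but watch what happens when you remove some. Sum a random subset's spikes, compute regression slopes across lags k, and fit r_k = b·m^k. As the subset shrinks, expect m to sink, steeply below something like 100 cells. Fixed cells and slow frames together break this estimator's tolerance of subsampling, so your tired fish start at a disadvantage.

That threshold comes from one model, so draw each fish's curve. Before unblinding, choose one count where the curves flatten, perhaps 125 or more. Average many draws there, report which fish fell short, and only then compare groups.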